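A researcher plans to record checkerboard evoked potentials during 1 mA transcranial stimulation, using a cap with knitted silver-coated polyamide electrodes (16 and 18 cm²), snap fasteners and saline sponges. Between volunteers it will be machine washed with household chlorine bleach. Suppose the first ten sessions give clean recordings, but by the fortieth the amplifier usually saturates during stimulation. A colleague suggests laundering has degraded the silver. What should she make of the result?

These electrodes conduct through a thin silver film. Hypochlorite converts silver to poorly conducting silver chloride and attacks the polyamide, while tumbling cracks the coating. Dozens of washes could therefore raise resistance substantially. Driving 1 mA then takes more voltage and spreads current unevenly, enlarging the artefact reaching the amplifier and risking skin hot spots. Dry sponges could also cause saturation, but would not readily explain progressive deterioration.

She should pause sessions, compare snap-to-fabric resistance with an unwashed electrode, and see whether a new cap restores clean recordings. Her colleague is very probably right, so she should expect to replace the electrodes, discard saturated recordings and adopt chlorine-free cleaning.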